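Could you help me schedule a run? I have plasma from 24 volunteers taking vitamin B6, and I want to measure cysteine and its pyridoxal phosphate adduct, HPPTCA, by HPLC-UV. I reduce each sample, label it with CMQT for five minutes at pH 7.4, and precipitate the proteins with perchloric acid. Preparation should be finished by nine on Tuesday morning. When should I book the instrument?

Book it from two o'clock. Hold samples and calibrators for five hours at room temperature after adding the acid, then centrifuge and inject. Do not chill, neutralize or remove excess CMQT during the hold. Cysteine is labelled within minutes, but leftover CMQT labels HPPTCA only slowly, after acidification. At nine you would see normal cysteine and little or no HPPTCA. Once developed, the HPPTCA peak lasts at least 48 hours. These timings come from one laboratory, so confirm the plateau by injecting one preparation hourly and again on Wednesday.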